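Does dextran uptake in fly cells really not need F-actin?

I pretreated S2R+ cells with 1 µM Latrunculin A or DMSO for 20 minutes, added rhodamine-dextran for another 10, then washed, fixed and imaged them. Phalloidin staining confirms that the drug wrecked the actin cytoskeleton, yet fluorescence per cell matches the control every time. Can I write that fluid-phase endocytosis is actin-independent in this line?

Your 10-minute incubation stands out, because S2R+ cells return a large share of internalized fluid within five minutes. Latrunculin inhibits that release as well as entry, so better retention can cancel an entry defect of half or more. Phalloidin cannot rule this out.

Give individually timed dishes 1–2 mg/mL dextran for just one minute, keeping total drug exposure at 30 minutes. Also preload untreated cells for two hours, wash, and sample a dextran-free chase in drug or DMSO frequently over five minutes. Lower early uptake with slower loss means both directions are inhibited.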